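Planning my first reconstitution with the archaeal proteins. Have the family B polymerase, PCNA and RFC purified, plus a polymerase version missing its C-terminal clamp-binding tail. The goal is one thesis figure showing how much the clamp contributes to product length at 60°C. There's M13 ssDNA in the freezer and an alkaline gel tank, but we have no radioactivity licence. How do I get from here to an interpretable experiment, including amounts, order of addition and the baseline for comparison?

I'd extend a 5′ fluorescein-labelled primer on M13 and scan the alkaline gel. Your baseline is full-length polymerase with RFC and ATP but no PCNA.

- Anneal a roughly 40-nucleotide primer to equimolar M13 by cooling slowly from 90°C.
- Allow 20 µL per time point, containing 10 nM primed M13 in 20 mM Tris pH 8.5, 75 mM KCl, 8 mM MgCl₂, 1 mM DTT, 0.1 mg/mL BSA, 2 mM ATP and 200 µM each dNTP.
- Add 100 nM PCNA trimer and 30 nM RFC, incubate five minutes at 60°C, then start with 5 nM polymerase.
- Stop samples at 2, 5 and 15 minutes with 25 mM EDTA, which also prevents magnesium precipitating in alkali.
- Run 1% agarose in 50 mM NaOH and 1 mM EDTA. Neutralise to pH 8, scan, then stain to see the ladder.

For the figure, run both polymerases with and without PCNA, plus controls lacking RFC or polymerase. Expect PCNA to shift full-length enzyme products towards 7.2 kb, with much less effect on the tailless version. Match their activities without clamp, and report median product length from three experiments before products reach full length.

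Pilot 50 to 200 mM KCl first, since higher salt usually increases clamp dependence. If the signal is weak, use SYBR Gold, although the stained template obscures the longest products.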